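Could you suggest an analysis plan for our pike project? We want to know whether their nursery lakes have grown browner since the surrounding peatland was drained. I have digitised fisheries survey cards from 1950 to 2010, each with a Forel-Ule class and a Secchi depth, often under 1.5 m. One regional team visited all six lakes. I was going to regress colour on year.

Establish first whether the team could record brown. The scale combines Forel classes 1-11 with Ule classes 12-21, and an unrecorded switch from Forel alone would make your regression show browning.

1. Pool the lakes and select Secchi depths up to about 2 m.
2. Tally classes above 11 annually.
3. Drop entire periods where these are nearly absent despite being common in similarly murky full-scale years, even if the cards mention no change.
4. Fit the trend from their consistent appearance onwards.

The cutoff is untested for lakes, so tune it using known full-scale years.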